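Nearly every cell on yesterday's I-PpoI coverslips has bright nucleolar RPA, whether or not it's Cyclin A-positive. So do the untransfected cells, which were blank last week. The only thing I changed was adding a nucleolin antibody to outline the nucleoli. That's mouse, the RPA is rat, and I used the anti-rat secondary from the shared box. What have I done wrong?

Your anti-rat secondary is almost certainly binding the mouse nucleolin antibody. Rat and mouse IgG are similar enough that this is common unless the secondary has been adsorbed against mouse, and it explains why the signal ignores both transfection and cell cycle stage.

1. Confirm it on spare untransfected coverslips. Stain one with mouse anti-nucleolin and only the anti-rat secondary. Bright nucleoli demonstrate cross-reactivity.
2. Stain another with anti-nucleolin and only the anti-mouse secondary. Signal in the RPA channel here means bleed-through, the less likely cause. For that, dilute the nucleolin antibody and use more widely separated fluorophores.
3. For the repeat, use an anti-rat whose datasheet explicitly lists adsorption against mouse, as "cross-adsorbed" alone doesn't guarantee it. Your anti-mouse should likewise be adsorbed against rat.
4. Include controls with each primary alone plus all the secondaries. Titrate the nucleolin down too, since it's so abundant that slight cross-reactivity can swamp real RPA.

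If you need results before new secondaries arrive, return to last week's staining and outline nucleoli by phase contrast or as DAPI-poor regions. That may suit you anyway, because nucleolin can disperse into the nucleoplasm after damage.

I wouldn't quantify RPA from yesterday's coverslips. On the repeat, untransfected cells should be blank again, with real I-PpoI-induced RPA mostly in foci or caps at the nucleolar edge.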